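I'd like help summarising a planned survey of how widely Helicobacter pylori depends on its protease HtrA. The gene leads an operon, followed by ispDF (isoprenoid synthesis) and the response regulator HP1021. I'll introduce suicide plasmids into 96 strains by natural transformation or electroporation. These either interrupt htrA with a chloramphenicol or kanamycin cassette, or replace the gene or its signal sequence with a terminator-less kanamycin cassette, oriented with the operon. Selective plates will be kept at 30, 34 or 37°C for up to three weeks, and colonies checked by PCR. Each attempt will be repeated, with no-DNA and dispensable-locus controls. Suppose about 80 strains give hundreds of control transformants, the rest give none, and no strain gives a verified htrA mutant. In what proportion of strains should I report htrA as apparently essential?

Let's start with which strains actually test the gene. About 80 take up DNA and recombine it well, giving hundreds of control colonies, so their failure to yield htrA mutants is informative. The other 16 or so give nothing even at a dispensable locus, so we would expect no mutants from them whether htrA matters or not.

Next we should ask whether we are really killing the cells by silencing ispDF or HP1021 downstream. That is a fair worry for the simple insertions, since isoprenoid synthesis is essential. But our terminator-less cassette, oriented with the operon, should allow transcription to continue, and we use it in two different replacements. Both would have to cut downstream expression below a viable level across all these strains, which is unlikely, although rescue with a second htrA copy would be the formal proof. We might also miss slow or heat-sensitive mutants, but three weeks at temperatures down to 30°C gives them a good chance.

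So we report htrA as apparently essential under these conditions in 100% of the assessable strains, about 80 of 80, and list the remaining 16 or so as untransformable and undetermined. Reporting 96 of 96 would overclaim, while 83% would wrongly suggest that the rest can do without it.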